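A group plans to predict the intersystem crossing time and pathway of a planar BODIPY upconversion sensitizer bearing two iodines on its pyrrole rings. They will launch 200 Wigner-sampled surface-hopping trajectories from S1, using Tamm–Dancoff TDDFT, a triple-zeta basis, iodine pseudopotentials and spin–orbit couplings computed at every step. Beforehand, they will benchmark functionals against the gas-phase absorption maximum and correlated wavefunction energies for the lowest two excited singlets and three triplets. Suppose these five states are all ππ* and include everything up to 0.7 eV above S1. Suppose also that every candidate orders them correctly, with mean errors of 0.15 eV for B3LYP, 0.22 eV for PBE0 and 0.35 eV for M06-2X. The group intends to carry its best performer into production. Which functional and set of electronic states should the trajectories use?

A mean error of 0.15 eV favors B3LYP for five ππ* energies at one geometry, but intersystem crossing depends on gaps and couplings wherever the molecule travels. A uniform shift of 0.35 eV could matter less than a smaller error in one singlet–triplet gap. The Tamm–Dancoff approximation limits triplet instabilities, pseudopotentials are adequate with a matching spin–orbit operator, and 200 trajectories can resolve a dominant route if enough of them cross.

Which states would provide that route? In a planar molecule, spin–orbit coupling between ππ* states is comparatively weak. The iodines, however, also bring lone pairs and C–I antibonding orbitals, creating nπ* and πσ* triplets that can couple to S1 far more strongly. None was benchmarked. They lie more than 0.7 eV above S1 at the reference geometry, but a σ* state falls steeply as its bond lengthens, and Wigner sampling and subsequent motion will stretch and bend those bonds. Even without a crossing, a small admixture of iodine character could dominate the coupling.

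These are also the states for which the ranking is least transferable. Moving an electron from an iodine lone pair to the ring involves charge transfer, whose energy B3LYP, with 20% exact exchange, tends to underestimate. If such states come too low, the trajectories could show spuriously fast crossing through an iodine-centered triplet, or even bond cleavage. Keeping only five states offers no protection, since the lowest roots change character with geometry, and truncation could also exclude a real channel. M06-2X is less prone to this error, although that does not establish its accuracy here.

The present benchmark therefore cannot select B3LYP. The group should extend the correlated comparison to the iodine-centered states, checking gaps and couplings along a C–I stretch and at several Wigner geometries. Production should use the winner of that comparison, with enough singlets and triplets to include every such state that approaches S1. M06-2X with an enlarged triplet set is the provisional expectation, held with only moderate confidence.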